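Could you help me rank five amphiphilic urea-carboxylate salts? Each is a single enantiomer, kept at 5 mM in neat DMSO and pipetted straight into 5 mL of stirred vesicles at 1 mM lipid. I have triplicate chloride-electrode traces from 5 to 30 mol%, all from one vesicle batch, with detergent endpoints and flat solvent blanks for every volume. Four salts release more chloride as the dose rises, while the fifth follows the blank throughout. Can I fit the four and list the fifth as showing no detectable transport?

Yes, you can. A negative from this kind of salt needs a second look when it comes from an aqueous stock, because self-associating amphiphiles can fail from plain water and still transport from DMSO. Yours went in directly from DMSO, so that concern does not apply. Proceed with the ordinary analysis.

1. Convert the electrode readings to chloride concentrations using your calibration.

2. Calculate percentage efflux as 100 × (Ct − C0) / (Cfinal − C0). Here C0 is the starting concentration, Ct is the concentration at your chosen time, and Cfinal is the value after detergent.

3. Use the same time for every trace, such as 270 seconds, and subtract the blank of matching volume. Your largest addition was 300 µL, and its flat blank shows that solvent leakage is not distorting the top dose.

4. Fit each active salt to the Hill equation, E = Emax × d^n / (K^n + d^n), where d is the dose in mol%, K is the midpoint and n is the Hill coefficient. Include the individual replicates and inspect the residuals.

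5. Read off the dose giving 50% efflux, with its confidence interval. Values above 15 mol% would be unsurprising for such salts. If a curve never reaches 50%, give its efflux at 30 mol% and avoid extrapolating.

6. Rank the salts, with the lowest required dose first. Leave any pair unranked if the uncertainty cannot separate them.

7. List the fifth as showing no detectable transport up to 30 mol% under these conditions. You have already gone well beyond a low screening dose.

8. State the lipid, buffers, readout time, stock solvent and stock concentration.

Evidence on solvent effects is limited and differs between labs, so if you later need an aqueous formulation, check it alongside DMSO. Your present ranking needs no further experiments.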